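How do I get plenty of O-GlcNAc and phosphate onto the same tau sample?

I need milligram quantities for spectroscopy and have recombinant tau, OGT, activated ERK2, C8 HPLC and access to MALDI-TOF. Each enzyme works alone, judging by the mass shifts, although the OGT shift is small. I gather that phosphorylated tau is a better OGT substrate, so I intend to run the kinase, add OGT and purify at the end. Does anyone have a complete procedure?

That route leaves you with whatever sugar occupancy the crude reaction reaches. C8 enriches O-GlcNAcylated tau only before phosphorylation, probably because a mixture of phosphoforms masks the sugar's slight effect on retention. The boost you mention is only about 1.4-fold, and ERK2 works almost equally well on glycosylated tau, so put it last.

1. Mix about 0.8 mM unmodified tau with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6. Leave it at 31°C for three days.
2. Heat for 15 minutes at 75°C and spin. Run the supernatant on C8, using 20–40% acetonitrile in 0.1% TFA over 25 minutes, and collect narrow fractions.
3. Measure their masses. Subtract the mass of unmodified tau with the same isotope labeling and divide by 203 Da. Confirm that this sugar count varies across the peak, then pool the best fractions according to how much protein you need.
4. Lyophilize the poorer fractions, desalt into ammonium bicarbonate to remove acid, and lyophilize again. Repeat steps 1–3 and combine the enriched pools. Expect about a third of your input, averaging around two sugars per molecule.
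5. Desalt, then phosphorylate at 100 µM tau with activated ERK2 and Mg-ATP at 37°C for five hours. Include an unglycosylated control. If you substitute tissue extract, add 10 µM PUGNAc to protect the sugar.
6. Heat, spin, desalt and lyophilize, keeping everything. The additional mass divided by 80 Da estimates the phosphate count.
7. With labeled protein, estimate site occupancies from HSQC intensities as modified/(modified + unmodified), summing any peaks split by neighboring modifications.

The net gain over your order is not well quantified, but you can compare small batches. Sugar can reduce nearby phosphorylation and may block kinases such as GSK3β that need the residue it occupies. Pilot any other protein, column or kinase, and use protein ligation if one site must be fully occupied.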